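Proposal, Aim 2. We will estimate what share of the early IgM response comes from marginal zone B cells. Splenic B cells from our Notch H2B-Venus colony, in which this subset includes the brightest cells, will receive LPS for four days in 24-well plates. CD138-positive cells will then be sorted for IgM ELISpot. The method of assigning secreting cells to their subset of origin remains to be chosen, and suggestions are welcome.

Review. Origin is to be assigned after the cells have transformed, and the wording invites using inherited brightness to do it. An inherited mark traces ancestry only if all the founders carry it and their descendants keep it predictably. When the mark is weakest in the cells that take the fate under study, their output is credited to someone else.

Here, dim plasmablasts of marginal zone origin would be scored as follicular, and the marginal zone share of the response would be underestimated.

Venus is unsafe on both counts. About half of marginal zone cells are dimmer than typical follicular cells before culture, although their Hes1 is high. They show more Ki-67, Irf4 and Blimp1, so they may well be your best responders. Nor will multiplying back by division number rescue the assignment, since within a single division peak the Venus-low fraction grows with CD138. Accelerated removal of the protein could contribute, but the evidence is correlative.

I recommend fixing origin before stimulation. Sort marginal zone and follicular cells by CD21 and CD23, label them with a far-red division dye, and culture them separately. Split the marginal zone cells at the valley of their Venus histogram, keeping both halves. Report IgM spots per founder for each of the three cultures, and weight these by each population's starting abundance.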